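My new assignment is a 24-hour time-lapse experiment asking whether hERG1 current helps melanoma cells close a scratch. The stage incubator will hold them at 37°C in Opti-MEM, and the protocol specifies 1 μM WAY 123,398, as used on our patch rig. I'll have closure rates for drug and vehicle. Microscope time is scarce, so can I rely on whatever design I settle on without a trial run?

Two things I can take as given. The 1 μM dose, although strong in saline, loses much of its block within 15 minutes in warm Opti-MEM, so normal closure would settle nothing. And 40 μM still blocks strongly after a day in medium with cells. Both are established for hERG1 in HEK cells, and my drug and medium match, so I can plan a series up to 40 μM without an imaging pilot.

I can't assume how well intermediate doses block, or that my cultures leave the drug equally active. That takes the patch rig. I'll compare doses fresh in saline, after 15 minutes in medium at 37°C, and after 24 hours on my cells, against matching drug-free solutions.

Specificity needs testing too, as high doses inhibit EAG channels. I'll include cells with EAG but no hERG1 through to 40 μM, a second blocker and cell counts.

I'll book the microscope for the series, check whether closure follows block, and leave any null uninterpreted until the recordings confirm strong block.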